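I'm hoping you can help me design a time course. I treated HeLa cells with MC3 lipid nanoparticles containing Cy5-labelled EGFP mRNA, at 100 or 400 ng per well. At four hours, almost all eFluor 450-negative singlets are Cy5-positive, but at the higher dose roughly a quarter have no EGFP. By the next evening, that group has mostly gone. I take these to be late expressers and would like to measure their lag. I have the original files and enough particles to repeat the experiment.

Before measuring a lag, find out whether those cells were healthy. These particles can quickly damage part of a culture, leaving cells that carry plenty of cargo but make almost no protein. In HeLa cells, eFluor 450 can leave about half of them in the live gate.

1. Reopen your files, remove debris and doublets, and compare forward and side scatter with untreated wells. Look for a second population with lower forward scatter and similar side scatter, and give it its own gate.

2. Back-gate the Cy5-positive, EGFP-negative events onto that plot. This is your most informative step, because clustering at low forward scatter points to damage.

3. On the repeat, incubate an unfixed aliquot with propidium iodide (PI) at 5 µg/mL and titrated Annexin V in calcium-containing binding buffer. Allow 15–30 minutes at room temperature in the dark, dilute with binding buffer, and run without washing. If channels conflict, use parallel wells given unlabelled particles with non-fluorescent cargo.

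4. Count as live only main-population cells negative for both stains. Use eFluor 450 alone only if it matches them on particle-treated cells, since heat-killed controls do not test this. Evidence for the mismatch is limited to HeLa cells and a 1:2,500 dilution, so your conditions may do better.

5. Calculate the contamination of your old gate as h = (d − e)/(1 − e), where d is the damaged fraction of singlets and e is the fraction the dye removes. If d were 0.40 and e were 0.20, h would be 0.25, enough to explain your whole dark group.

6. Report frequency, uptake and expression for each population at both doses, from two to thirty hours, with absolute counts. Your dark cells could have vanished overnight through cell loss.

Fit a lag only for healthy non-expressers. Describe the shifted, stained cells as damaged or dying, leaving open whether escape or translation failed in them.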